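Fluorescence polarization assays are meant to find compounds that push a dye-labelled peptide off a protein. Sometimes, however, adding the dye makes the peptide itself unusable: for reasons unknown, it no longer dissolves, although its binding motif is untouched.

Yeast geneticists add tags merely to detect proteins, yet one cell-cycle mutant reportedly aggravates division defects when tagged and eases them when untagged. That too is unexplained. Both cases warn against treating a labelled derivative as the original.

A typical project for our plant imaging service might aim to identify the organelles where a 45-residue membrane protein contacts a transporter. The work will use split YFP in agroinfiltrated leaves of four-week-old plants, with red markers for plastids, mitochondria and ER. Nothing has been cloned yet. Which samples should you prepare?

Your derivative will be mostly label, whichever fragment it carries. What may change here is its destination, probably because the fragment screens a targeting sequence. A single design could therefore leave a real site off your list. The assay cannot run untagged, so we ask you to compare designs.

Clone both reciprocal pairings and keep both, even if each fluoresces well, since they can label different organelles. Neither brightness nor fragment size identifies the faithful one. Prepare all six combinations of pairing and marker, with controls, then repeat with the small protein tagged at its opposite end. Start at a combined OD600 near 0.3, titrate, and record the locations for each design and dose.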